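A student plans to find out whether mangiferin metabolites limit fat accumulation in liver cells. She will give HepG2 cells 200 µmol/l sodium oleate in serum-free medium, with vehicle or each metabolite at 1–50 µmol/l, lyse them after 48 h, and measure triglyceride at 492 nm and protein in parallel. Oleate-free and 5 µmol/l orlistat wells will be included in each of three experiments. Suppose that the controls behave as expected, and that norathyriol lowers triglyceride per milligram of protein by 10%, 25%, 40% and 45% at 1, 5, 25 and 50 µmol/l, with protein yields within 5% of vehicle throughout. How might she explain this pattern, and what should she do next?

Let's imagine that the 45% drop turns out to be false, and work backwards. Steady protein yields argue against cell loss, and the oleate-free wells show that loading worked. What no control sees is norathyriol entering the assay with the lysate. A 492 nm readout usually means that glycerol is converted to hydrogen peroxide, which peroxidase uses to make a dye. Norathyriol has a catechol group, so it could consume peroxide and mimic fat loss while orlistat behaved perfectly.

How much would we need? As a rough estimate, a loaded well with 2 ml of medium holds 50 to 100 nmol of triglyceride, so we would have to lose the peroxide from some 20 to 45 nmol. The top dose supplies 100 nmol of compound, but we discard the medium and wash the cells, and HepG2 cells have had two days to conjugate it. Even if a few percent remained active in the lysate, we would fall well short. At 1 µmol/l, the entire dose is only 2 nmol, against an apparent loss of 5 to 10 nmol. Simple scavenging would also tend to keep growing with dose, whereas our curve flattens. Interference is therefore unlikely to explain the pattern, provided we wash before lysis.

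So we read this as a real, concentration-dependent reduction in triglyceride accumulation without overt toxicity, levelling off near 45 to 50%, with half that effect at roughly 4 to 5 µmol/l. Norathyriol could be increasing fatty acid oxidation or reducing uptake or synthesis, with AMPK activation a reasonable candidate. Next, she should confirm the drop by droplet staining and spike a vehicle lysate with norathyriol as a cheap assay check. Then she can measure AMPK and ACC phosphorylation, trace labelled oleate into triglyceride and oxidation products, and test whether AMPK knockdown removes the effect.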